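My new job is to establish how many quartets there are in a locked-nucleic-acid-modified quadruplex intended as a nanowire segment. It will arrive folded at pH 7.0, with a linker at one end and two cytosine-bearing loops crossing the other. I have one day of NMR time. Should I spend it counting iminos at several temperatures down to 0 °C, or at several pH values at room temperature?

Either way, I'll be counting nuclei next to something that can ionise. Interconversion between charged and uncharged forms can widen adjacent lines until they are lost. To recover them I must either change the rate sufficiently or make one form dominate.

Here the loops might form a C•C pair over the last quartet, and I'd report a segment one layer too short. I can't assume that for this backbone, but in one DNA fold a cap of two such pairs makes four quartets appear as three around neutrality, probably through protonation exchange. Its loop motion isn't frozen out even below zero, so an unchanged count in the cold would settle nothing.

I'll vary pH, then, using 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, without remelting the sample. Provided that the aromatic peaks show the same conformers in the same proportions, I'll take the count from the largest normalised imino area. Four extra protons in acid would support my suspicion.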